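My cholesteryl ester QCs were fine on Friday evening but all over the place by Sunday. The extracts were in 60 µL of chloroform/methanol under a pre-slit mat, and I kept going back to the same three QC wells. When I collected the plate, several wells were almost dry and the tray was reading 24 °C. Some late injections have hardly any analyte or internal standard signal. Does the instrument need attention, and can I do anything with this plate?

The instrument is probably fine. Chloroform/methanol evaporates readily through a pre-slit mat at 24 °C, especially from repeatedly pierced wells, so the needle was probably drawing air. That explains losing analyte and internal standard together. Esters depositing on the walls would add scatter, and polyunsaturated ones may have oxidised.

To confirm, inject a fresh standard five times from a capped vial. If the areas are consistent and resemble Friday's, carry on. If not, purge the injector and check the needle and spray.

The plate is worth trying to rescue. Dry all wells under nitrogen, add 100 µL of isopropanol if your method tolerates it, seal, shake for ten minutes and spin down. The internal standard already present should compensate for volume changes, but not for selective oxidation. First reinject several samples that ran well on Friday, looking for agreement within about 15% and no fall in CE 20:4 or 22:6 relative to 18:1. If they pass, rerun everything with calibrators and fresh QCs. Otherwise, re-extract. Keep only those original results bracketed by passing QCs.

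Next time, use 100 to 150 µL of an isopropanol-based solvent, heat-sealed foil and a tray at about 10 °C, checking that the cooler actually works. Give each QC injection its own well and load only a day's samples at once.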